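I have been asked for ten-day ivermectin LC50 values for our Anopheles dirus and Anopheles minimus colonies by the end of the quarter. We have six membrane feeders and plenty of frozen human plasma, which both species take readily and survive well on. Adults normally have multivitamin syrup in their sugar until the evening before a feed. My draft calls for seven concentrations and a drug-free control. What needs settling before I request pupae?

The meal matters most, so I will order fresh whole blood. At a given ivermectin concentration, plasma kills fewer An. dirus than blood does, but more An. minimus. Healthy controls would hide both errors, and no shared correction could fix them. Frozen whole blood is no alternative, because few females will take it.

The diet must change too. Vitamins continued until the fast can raise the An. dirus LC50 by roughly two thirds. I will offer 5% multivitamin syrup with 5% sucrose for just 48 hours after emergence, then 10% sucrose, changing the cotton daily. Females will get only water for 16–20 hours before feeding at 5–7 days old, and engorged ones will return to 10% sucrose for ten days.

To limit drug loss, I will dilute the DMSO stock in AB-positive plasma in amber glass, then add one part to 99 parts blood.

Brief supplementation appears to help control survival, but the evidence is thin. A sucrose-only group from the same cohort will show whether baseline mortality stays low without much movement in the LC50.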